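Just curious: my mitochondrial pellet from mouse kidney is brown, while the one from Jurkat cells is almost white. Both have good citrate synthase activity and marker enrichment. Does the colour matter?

No, both colours are normal. Kidney mitochondria are packed with haem-containing cytochromes, iron-sulfur proteins and flavins, which make the pellet brown. Jurkat cells rely heavily on glycolysis and have much less respiratory machinery, and their crude pellets usually contain proportionally more pale membrane from other organelles, so off-white is expected.

With good citrate synthase activity and marker enrichment, there's nothing to change. The colour is handy in kidney preps, though: a red spot at the bottom is red blood cells, and a pale, fluffy top layer is mostly broken mitochondria and light membranes, so you can leave both out when you resuspend.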